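Cutting open a root nodule is meant to reveal whether symbiotic bacteria live inside, with pink meaning yes. But cytokinin-treated chickpeas can make uninfected structures that turn pink too, from an unidentified pigment, and these inflate the count.

Likewise, the marker O4 is meant to identify cells of the myelin-forming lineage. When stromal cells from rat fat are reprogrammed, the factor Sox10 alone induces it without full conversion. Each test admits impostors under conditions for which it wasn't established.

**Exercise**

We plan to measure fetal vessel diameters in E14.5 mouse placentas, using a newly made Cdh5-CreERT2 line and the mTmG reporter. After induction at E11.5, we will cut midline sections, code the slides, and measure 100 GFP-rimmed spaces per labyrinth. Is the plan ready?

**Solution**

A green rim, like pinkness or O4, is a lone criterion in an untested setting. The possible impostors are trophoblast-lined maternal spaces, whose diameters would be recorded as fetal.

With established Cdh5-CreERT2; Ai14 mice, 4-hydroxytamoxifen at E10.5 labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I by E12.5, probably because they express Cdh5. Fetal endothelium and some 70% of blood progenitors are also labeled, whereas MCT4-positive layer II is not. Our driver, reporter and stage differ, so we must check first. Image GFP with MCT1 and MCT4 by confocal microscopy, looking for signal on the maternal side of layer II. Accept a space for measurement only if Endomucin or CD34 identifies it as fetal on the adjacent section.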